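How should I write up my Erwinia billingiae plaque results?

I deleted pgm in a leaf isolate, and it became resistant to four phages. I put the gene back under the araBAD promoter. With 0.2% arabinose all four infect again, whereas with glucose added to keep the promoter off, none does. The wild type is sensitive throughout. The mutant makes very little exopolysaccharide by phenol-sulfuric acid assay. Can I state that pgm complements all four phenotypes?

Not yet. You need to see the mutant without pgm on arabinose. Your comparison changes both expression and the available sugar, and arabinose alone can make a pgm mutant susceptible again. An always-sensitive wild type cannot reveal this.

Arabinose has no obvious route around Pgm, but rescue can happen regardless, by an unknown mechanism. Repeating your sugar assay on arabinose would not settle it either, because plaques may need too little receptor to register.

1. Put the empty vector into the mutant. Putting it into the wild type is no substitute.
2. Prepare lawns of the wild type, empty-vector mutant and complemented mutant side by side, with and without 0.2% arabinose. If you keep glucose, give all three that condition separately, since glucose can itself block infection of a mutant.
3. Spot dilution series of all four phages, as even those sharing a receptor can differ. Calculate efficiency of plating = titer on the test strain / titer on the wild type on the same medium.
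4. Read the empty-vector mutant on arabinose first. If it resists while the complemented strain is sensitive, credit pgm. If it partly recovers, credit only the further gain.
5. If both are equally sensitive, the test is uninformative. Repeat with the native promoter or a non-sugar inducer.
6. Inspect the plates without added sugar. Promoter leakage often supplies enough enzyme, and rescue there supports complementation if the empty vector gives none.
7. Test the plain mutant with galactose, which plausibly bypasses Pgm through the Leloir pathway, and with other sugars. Rescue means that resistance depends on the medium, while the deletion still matters.

The evidence for this effect is qualitative and comes from one strain background, so your isolate may differ. For now, write: "Susceptibility returned in the plasmid-carrying mutant with arabinose; an effect of arabinose itself has not been excluded."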